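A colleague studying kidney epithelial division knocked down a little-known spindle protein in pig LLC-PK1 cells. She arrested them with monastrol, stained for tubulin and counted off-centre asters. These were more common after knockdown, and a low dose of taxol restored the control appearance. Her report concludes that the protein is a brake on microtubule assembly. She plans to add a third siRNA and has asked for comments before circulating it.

Off-centre asters arise when spindle microtubule dynamics are disturbed, through a mechanism that is poorly understood. Removing a protein that builds microtubules can produce them too, complete with taxol rescue. Her conclusion could therefore be backwards, and a third siRNA would address only specificity. For now, the report should read "involved in spindle microtubule dynamics, direction undetermined".

Her effort is better spent on regrowth. She should put control and knockdown cultures on ice for an hour, add warm medium, and measure prometaphase spindle volume from z-stacks over time. A time-zero sample will expose cold-resistant remnants that give a head start. Delayed recovery would suggest that the protein supports assembly.

She should then test whether purified protein promotes or inhibits tubulin polymerisation, and whether it protects polymer from cold. A role can be assigned once cells and biochemistry agree. Statements about plus-end speed require mitotic EB3 tracking.

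This warning has a narrow basis in human cells, and findings differ between laboratories. She should check whether it carries over to pig cells by comparing those assays with her aster counts.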